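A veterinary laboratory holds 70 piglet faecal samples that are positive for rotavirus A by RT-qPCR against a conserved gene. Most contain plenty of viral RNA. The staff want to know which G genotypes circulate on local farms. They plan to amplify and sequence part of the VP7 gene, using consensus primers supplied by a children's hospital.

A genotype read arises only when there is enough template and both typing primers bind. The screening Cq measures the first condition alone.

Let f be a lineage's share of samples, a its chance of having enough template, and m its chance of amplifying given enough template. Then expected yield = N × Σ(f × a × m), summed over lineages.

Validation on human viruses establishes high m only for the lineages tested. If common pig lineages have m near zero, yield collapses even when a is one, and the surviving reads misrepresent the farms. Heavy degeneracy is a poor remedy because it dilutes each matching primer variant.

The formula therefore calls for raising m lineage by lineage. Align recent regional pig sequences by genotype, design one short, informative amplicon for each with closely matched 3′ primer ends, pool the pairs and sequence the products.

This reasoning is borrowed from limited swine influenza experience, so pilot every genotype to estimate yield. Strong samples that amplify another segment but fail VP7 suggest poor fit.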